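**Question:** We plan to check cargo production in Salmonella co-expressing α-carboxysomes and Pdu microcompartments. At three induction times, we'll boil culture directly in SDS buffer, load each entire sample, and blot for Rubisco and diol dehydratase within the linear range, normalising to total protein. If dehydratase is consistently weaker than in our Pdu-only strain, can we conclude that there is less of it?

**Best answer:** With one preparation reporting on two kinds of particle, I first look for anything thrown away, since waste can carry off one component preferentially. Soil scientists meet this when rinsing salt from a mineral fraction also strips carbon they meant to measure.

Your compartments are vulnerable during purification. Despite their similar sizes, each one's standard protocol recovers its own enzyme activity and none detectable from the other. A survey of packaged enzymes therefore needs a split culture, both protocols, and both assays on each product.

That bias requires a discarded fraction, however, and you load everything. SDS takes both compartments apart, and their cargo enters the same lane. So yes, a reproducibly weaker band means less dehydratase relative to total protein. Run your blots as planned, with one preparation per sample.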